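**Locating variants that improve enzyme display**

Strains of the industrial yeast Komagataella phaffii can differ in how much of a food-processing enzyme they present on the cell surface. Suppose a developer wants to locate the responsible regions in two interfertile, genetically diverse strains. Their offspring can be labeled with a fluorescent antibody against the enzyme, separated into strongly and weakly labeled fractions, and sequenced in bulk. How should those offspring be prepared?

Start with three meioses, intermating unselected progeny between sporulations to shorten the blocks of linked alleles. For reporter expression in Saccharomyces cerevisiae, this detects considerably more loci than crossing once, an advantage that extra sorting does not match. Outcomes differ between laboratories, and the benefit in Komagataella is an assumption, so retain some first-generation offspring. Sort the 5% tails of both populations identically, sequence them, and count peaks at one false discovery rate. Plan on the third generation giving clearly more, and adopt it for subsequent crosses when it does.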